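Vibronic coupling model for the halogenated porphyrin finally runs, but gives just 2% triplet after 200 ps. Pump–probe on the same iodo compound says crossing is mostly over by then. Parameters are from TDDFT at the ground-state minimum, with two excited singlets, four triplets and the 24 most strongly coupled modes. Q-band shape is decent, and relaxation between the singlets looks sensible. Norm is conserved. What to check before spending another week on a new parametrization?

I'd check the spin-orbit couplings first. Getting 2% in 200 ps implies a time constant near 10 ns, roughly a hundred times too slow, which couplings ten times too small would explain. Good singlet behavior doesn't test them.

The quickest check is to compare the model's matrix elements with the raw output, including units, imaginary parts and all three triplet components. Then I'd replace iodine with hydrogen in one single point. Couplings between planar ππ* states can stay at a few cm⁻¹ either way. If excitations from iodine's in-plane lone pair also couple weakly, I'd suspect an iodine core potential without a matching spin-orbit operator, fixable with all-electron ZORA or X2C.

Next comes freezing the couplings at the minimum. They can be small in a planar porphyrin and grow along out-of-plane modes, which selection by vibronic strength can miss. I'd displace along ruffling, saddling and iodine wagging by their thermal amplitudes. If the couplings grow severalfold, those modes need adding with linear spin-orbit terms.

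Four triplets may also cover only the four-orbital states. If iodine sits directly on the macrocycle, its lone-pair nπ* states can couple to these by hundreds of cm⁻¹ and may matter even 2 eV above S1. I'd calculate ten singlets and ten triplets, adding roots until the nπ* and C–I σ* states appear, and try the strongly coupled ones in the model. Use M06-2X or Tamm-Dancoff BHLYP for this, since B3LYP can put the charge-transfer nπ* states over 1 eV too low. Shifting the existing triplets by ±0.2 eV in short runs would expose sensitivity to the gaps.

If none of this helps, I'd compare with a golden-rule rate using all modes. A much faster rate would point to the 24-mode truncation, so I'd add accepting modes before reparametrizing.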